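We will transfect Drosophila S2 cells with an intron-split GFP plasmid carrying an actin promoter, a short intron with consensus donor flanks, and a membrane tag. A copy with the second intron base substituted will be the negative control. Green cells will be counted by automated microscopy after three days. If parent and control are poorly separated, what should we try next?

This draft relies on a slight modification to give no output at all. Such modifications often only weaken a process, and heavy expression can conceal the weakness. An adrenaline receptor mutated to "uncouple" it still triggers substantial calcium signals when overexpressed, probably because very few working receptors suffice.

Here, a small spliced fraction of plentiful RNA could light up the control, and we might blame the microscope or abandon a good reporter.

In mammalian reporters with consensus flanks, neither donor base is individually essential for fluorescence. Switching off requires losing both, or one together with a flank. Fly cells may differ, so test this explanation before adjusting the imaging.

1. Build a control with both donor bases changed, and another with one donor change and an altered flank.
2. Transfect them in parallel with the parent and single mutant, including a red marker.
3. Measure green intensity and positive fraction, and examine splicing by RT-PCR.
4. Adopt a two-hit control if it matches marker-only cells.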